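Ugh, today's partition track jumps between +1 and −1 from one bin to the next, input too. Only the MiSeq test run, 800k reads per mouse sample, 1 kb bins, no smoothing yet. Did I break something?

No, that's what sparse data look like. With 800k reads across roughly 2.7 million bins, you have about 0.3 reads per bin. Most occupied bins hold a single read, which can only give +1 or −1, in the input too.

For this run, sum forward and reverse counts by position around all your origins, using 5 to 10 kb bins out to 100 kb each side, then calculate partition. Treat empty bins as missing. A strong bias may already show, though a subtle one might not.

If mapping, duplication, insert size and adapter dimer levels look fine, go ahead and sequence to a few tens of millions of reads per sample. Even then, you'll want to smooth over about 30 bins on each side.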